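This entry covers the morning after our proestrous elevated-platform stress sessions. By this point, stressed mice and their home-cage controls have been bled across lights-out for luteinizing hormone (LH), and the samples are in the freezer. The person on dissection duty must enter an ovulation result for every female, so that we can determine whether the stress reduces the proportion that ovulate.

Open the whole oviduct whenever its ampulla yields nothing. Oocytes released early may have moved toward the uterus, even in a mouse whose evening LH proves flat.

1. Take both oviducts, with ovaries and uterine tips attached, 16 to 17 hours after the expected LH peak. The margins keep the tubes intact.
2. Inspect controls first, in buffered saline under the dissecting microscope. Swollen ampullae holding cumulus-enclosed oocytes validate the collection time.
3. Puncture swollen ampullae and count. Tease all unswollen or empty ones open with fine needles, continuing along the entire oviduct, because stopping short can inflate the blockade rate.
4. Log number, location and damage, since a torn tube can lose oocytes.
5. Enter "approximately normal" for ampullary oocytes and "possibly early" for lower ones, because position only suggests timing. Enter "none detected" only after two complete, empty searches. Later ovulation remains possible.
6. Call surges separately, above our proestrous morning mean plus three standard deviations, and cross-tabulate, because LH and oocytes sometimes disagree.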